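When repeated simulations of a ring-shaped peptide settle on one shape, a hurried reader declares them converged. They may all be stuck behind the same barrier, since escape requires neighbouring backbone angles to flip together. Hotter simulations can reveal a quite different shape.

Similarly, the layer of an artificial neural network that best matches a brain region can replicate across listeners, yet change with the scoring method. One method reweights the layer's features and another does not. In both cases, the repeats leave untouched something that controls the answer.

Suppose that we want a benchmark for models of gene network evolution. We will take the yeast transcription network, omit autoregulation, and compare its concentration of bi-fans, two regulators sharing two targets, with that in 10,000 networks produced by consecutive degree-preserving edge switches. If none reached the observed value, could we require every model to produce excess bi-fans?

These networks form one trajectory, which can be confined as the peptide is. Its narrow spread would exaggerate significance, and we might reject good models for missing a spurious feature. The statistic corresponds to the brain study's scoring method. Concentration is a count divided by all connected subgraphs of that size, and since switching changes the divisor, count and concentration can give opposite verdicts.

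The result would thus identify only a candidate. Name count as the primary statistic, compute both, and run at least four chains with different seeds. Compare histograms, means, spreads and verdicts, adding switches before and between samples if they differ. As with the peptide, agreement cannot prove complete sampling, but adopt the benchmark only if the count excess recurs, and report its range across runs.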